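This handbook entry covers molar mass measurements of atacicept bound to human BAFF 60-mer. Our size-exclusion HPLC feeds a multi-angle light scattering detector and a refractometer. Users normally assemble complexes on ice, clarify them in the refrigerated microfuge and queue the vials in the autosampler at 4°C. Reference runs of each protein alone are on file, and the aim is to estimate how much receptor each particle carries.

The detectors see only dissolved protein, and this complex is soluble at room temperature but precipitates almost completely on ice. A sample clarified cold may therefore show only free atacicept.

1. Mix 10–11 mg atacicept per mg BAFF in 20 mM HEPES pH 8.2, 130 mM NaCl, to provide excess receptor.
2. Chill and rewarm an aliquot. Clearing shows that the precipitate is recoverable.
3. If it clears, ice the batch for an hour, spin briefly at 4°C and keep the pellet, because it holds the complex. Check the supernatant for BAFF, since dilute mixtures may precipitate less fully.
4. Redissolve in the same buffer and clarify, both at room temperature, so that the complex stays in the liquid.
5. Switch off autosampler cooling and keep the column and buffer at room temperature. Otherwise the precipitate can return before or during the run.
6. Check the early peak by SDS-PAGE and negative stain before interpreting its mass, because aggregates also elute near the void. Recovery is not established, so measure your own.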